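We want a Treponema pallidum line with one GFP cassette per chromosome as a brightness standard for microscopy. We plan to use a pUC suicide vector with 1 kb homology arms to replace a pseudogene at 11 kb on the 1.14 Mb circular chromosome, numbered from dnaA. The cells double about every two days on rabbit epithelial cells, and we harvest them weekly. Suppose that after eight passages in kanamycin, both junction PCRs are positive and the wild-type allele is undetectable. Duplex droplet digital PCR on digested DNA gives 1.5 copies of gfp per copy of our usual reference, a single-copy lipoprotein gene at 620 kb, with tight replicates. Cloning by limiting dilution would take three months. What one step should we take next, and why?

Consider first where the vector could have ended up. A single crossover would normally leave the wild-type allele beside the cassette, and untransformed survivors would retain it too. You detect none, and both junctions are positive, so replacement looks essentially complete. Free pUC should not replicate in Treponema, and eight passages should have diluted it away. An additional or tandem insertion in some cells remains possible, though it requires a further event.

Now think about what happens to a correctly placed cassette as the cell grows. Replication should begin near dnaA and proceed both ways, finishing around 570 kb. Your cassette at 11 kb is copied almost immediately, whereas the reference at 620 kb is copied nearly last. Any chromosome partway through replication therefore carries two cassettes and one reference.

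Could that yield 1.5 in such a slow organism? The ratio depends on the share of the cycle spent replicating, and it would require a little under sixty percent, or about 28 hours. That means slow forks, but a long doubling time does not guarantee fast replication followed by a long rest, so we cannot exclude it.

After extraction, digestion separates the loci and the droplets count them. Rabbit DNA should contribute neither target. Tight replicates argue against random error, but they would be just as tight with a positional bias. Cloning would preserve that bias, so three months might simply return the same number.

Your next step should be to repeat the droplet PCR on the same DNA, pairing gfp with a single-copy reference just outside a homology arm. Those neighbours replicate together, so a ratio near 1.0 would support one cassette per chromosome, while a persistent 1.5 would point to extra copies and justify cloning. I expect about 1.0 and am fairly confident, though even then a growing cell will often contain two copies, which matters when you interpret its brightness.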